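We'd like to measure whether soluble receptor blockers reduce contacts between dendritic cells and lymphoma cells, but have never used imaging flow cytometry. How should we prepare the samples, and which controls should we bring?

Label the two populations separately, let them form conjugates, and fix gently before acquisition.

1. Use distinct dyes, such as CFSE and CellTrace Far Red, at about 0.5 µM, and wash well.
2. Block Fc receptors, then preincubate with blocker for 30 minutes, starting around 10 µg/mL.
3. Mix 500,000 of each cell type and incubate for 30 minutes at 37°C.
4. Add formaldehyde to 2% for 15 minutes, wash, and resuspend in 50 µL. Avoid vortexing and EDTA, which disrupt contacts.

Bring unstained, single-colour, untreated and isotype or irrelevant-protein controls, plus EDTA-treated cells as an inhibition control. Cells fixed separately and then mixed reveal chance pairing.

Collect about 10,000 focused dendritic cells at 40x and report the percentage touching lymphoma cells. Tell the operator you need doublets, because routine gating discards them.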